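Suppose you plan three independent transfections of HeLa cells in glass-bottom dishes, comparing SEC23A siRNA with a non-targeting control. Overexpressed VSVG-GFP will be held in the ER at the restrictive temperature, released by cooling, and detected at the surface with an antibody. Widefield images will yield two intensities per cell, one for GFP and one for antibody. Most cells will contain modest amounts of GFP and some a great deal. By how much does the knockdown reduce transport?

Compare knockdown with control within bins of total GFP, keeping the bright cells, and pool only if the effect is flat across bins. This follows from how the numbers arise.

Each cell makes its own amount of cargo and delivers some fraction to the surface. With S for antibody signal and G for GFP, that fraction is proportional to

T = (S − surface background) / (G − GFP background).

This requires that neither detector nor staining is saturated. Include all healthy, cargo-positive cells, even those without surface signal, since they may be the most strongly blocked.

Dividing by G adjusts for the amount of cargo, but the knockdown's effect still varies with expression. Expect losses of about a tenth in low-to-medium expressers and nearly a third in high ones. These sizes rest on little evidence, and the reason for the difference is unsettled.

For each expression bin, define

L = 1 − (mean T in knockdown / mean T in control).

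If both conditions have the same expression distribution, the pooled loss is the average of these L values, weighted by each bin's share of cells times its control transport. Imagine equal control transport and nine modest cells for every bright one. The pooled loss would be about 0.9 × 0.1 + 0.1 × 0.3 = 0.12, close to the modest cells' value. Discarding bright cells deletes the strongest effect altogether.

The procedure is therefore as follows.

1. Choose boundaries from your GFP distribution before comparing treatments, as no standard cut-off exists. Use them for both conditions.
2. Check that control and knockdown have similar GFP within each bin.
3. Calculate L per bin in each transfection, imaging more fields if bright cells are scarce.
4. Move the boundaries and confirm that the conclusion holds.

A flat effect over a well-sampled range, with similar overall expression in both conditions, permits one pooled value. Otherwise, report each L with its expression range, without extending the bright-cell result to natural cargo levels.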